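Dear colleague,

A plant geneticist would naturally expect a good resistance gene to improve the overall disease score. Yet a gene can greatly reduce virus and yellowing while the leaves curl as before. Curling then dominates the score, and the protection looks slight.

Someone watching worms crawl can be misled too. Total bending includes both undulation and turning, and as one grows the other tends to fade, so behaviour shifts while the total barely moves. In both cases, one number covers parts that behave differently. Now to your project.

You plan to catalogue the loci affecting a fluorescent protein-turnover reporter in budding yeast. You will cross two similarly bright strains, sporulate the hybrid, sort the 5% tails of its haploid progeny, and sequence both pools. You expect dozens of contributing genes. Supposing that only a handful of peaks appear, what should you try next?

Your measurement also merges things, because one meiosis hands down long chromosome blocks. Whatever is inherited together is judged by its net effect, so a brightening allele beside a dimming one can vanish, as undulation does against turning. You would mistake a complex trait for a simple one. Unlike symptoms or postures, though, these parts can't be separated by rescoring. They need crossovers.

Try intercrossing before you sort. It can increase the number of loci found as well as their resolution, probably because opposing neighbours are common. Mate the spores randomly in bulk and sporulate again, twice, keeping the populations large and unselected. Then collect over a million haploids of one mating type and sort about 100,000 from each tail. Other labs report mixed results, so compare with your first map at the same false discovery rate, and replicate any new peaks. Give your spare weeks to meioses first, since further sorts mostly strengthen what recombination has already exposed.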